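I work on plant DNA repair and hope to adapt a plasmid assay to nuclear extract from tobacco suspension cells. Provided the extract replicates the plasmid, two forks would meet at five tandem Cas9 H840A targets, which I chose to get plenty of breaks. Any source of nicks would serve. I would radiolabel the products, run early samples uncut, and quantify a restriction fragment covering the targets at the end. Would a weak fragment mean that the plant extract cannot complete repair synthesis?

You need a one-target plasmid alongside before you can read it that way. In Xenopus egg extract, forks converging on five H840A targets collapse efficiently with no detectable completion, while a single target gives inefficient collapse and detectable, highly variable synthesis. That result is not established for tobacco, but if it carries over, a capable extract would look unable to repair.

1. Replicate both plasmids with converging forks, giving each a nuclease-dead Cas9 control. Plan several independent experiments.

2. Estimate collapse from early uncut samples as f = 2L/(L + C), where L and C are linear and circular monomer signals. If a loading control overlaps the linear band, use f = 2(1 − R). R is the circular monomers' share of lane signal just after replication divided by their maximum share without collapse. Apply one formula to both plasmids, and remember that overestimating f imitates repair.

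3. Purify and digest late products. The frog assay uses 120 minutes. Normalize the target-spanning fragment to a fragment Cas9 cannot nick, then to the nuclease-dead reaction.

4. Compare this value with the no-repair baseline, 1 − f/2, adjusted for replication efficiency. Divide any excess by f/2 to get repair per collapse. Loss of the linear band alone does not demonstrate synthesis.

5. Inspect the entire digest lane, and characterize smears or shifted bands before calling repair absent.

If neither plasmid beats baseline, the first thing to try is enzyme-free nicks, which give control-level synthesis in frog extract, often with repeat deletions. Alternate six tet operators with five same-strand Nb.BsmI sites, nick and gel-purify. Prebind about 36 μM Tet repressor for an hour and add 5 μM to the extract mix, omitting it for the no-collapse control.

Keep your array if it clearly exceeds baseline and repairs as well per collapse as one target. If it repairs less, move to the one-target plasmid.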